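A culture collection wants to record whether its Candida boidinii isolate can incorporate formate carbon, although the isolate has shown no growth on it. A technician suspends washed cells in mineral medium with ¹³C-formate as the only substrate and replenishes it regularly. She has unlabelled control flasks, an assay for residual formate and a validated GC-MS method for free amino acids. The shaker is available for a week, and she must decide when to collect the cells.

Free metabolites are constantly replaced, so their labelling reflects recent carbon supply and can fall as well as rise.

**1. Why might a week of feeding give a false negative?**

Formate oxidation provides just one NADH, and assimilation consumes both ATP and reducing power. Cells with no other fuel probably starve. As assimilation stalls, unlabelled carbon from existing biomass dilutes the pools even though tracer remains available.

**2. When should she collect the cells?**

She should aim for about 24 hours, while consumption continues. At top-ups every 5 to 12 hours, she should calculate (formate after the last feed − formate now) / (hours elapsed × cell density), and collect sooner if this drops sharply. She should then look for reduced M+0 fractions relative to controls, beginning with serine and methionine.

**3. How far can she trust that schedule?**

It comes from limited evidence in another yeast, Komagataella phaffii, so it is only a starting point. Extra samples at 2 and 72 hours would check it. She should follow several metabolites, because methionine may retain label while others lose it.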